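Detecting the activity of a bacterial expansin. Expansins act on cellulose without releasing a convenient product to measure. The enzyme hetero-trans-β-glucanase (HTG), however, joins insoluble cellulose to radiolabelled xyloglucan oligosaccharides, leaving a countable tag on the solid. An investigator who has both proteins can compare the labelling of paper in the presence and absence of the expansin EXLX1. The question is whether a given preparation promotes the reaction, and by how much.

Work at the pH where expansin makes the greatest difference, starting with 4.5, and put bovine serum albumin (BSA) in every reaction. HTG's optimum of 5.5 is a poor choice, because stimulation there is so slight that active expansin can appear inert. At 6 and 6.8 it is moderate. The reason for the dip is unknown.

1. Prepare succinate buffers for final pH values of 4.5, 5.5, 6 and 6.8. Phosphate from the saline shifts the pH, so adjust each buffer until a scaled-up mock reaction reads correctly.
2. For each pH, moisten 20 mg portions of alkali-treated, washed filter paper with 20 µl of phosphate-buffered saline, either alone or containing 400–800 ng of fresh expansin. Use triplicates and include inactive-HTG blanks.
3. Start each reaction with 10 µl containing HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% BSA.
4. Seal and leave for 24 hours at 22°C, staying within HTG's linear range. Stop with 30% formic acid.
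5. Strip unattached label with 6 M NaOH, first for 12 hours at 20°C and then for one hour at 100°C. Use alkali-resistant vessels and face protection. Rinse overnight in running water and scintillation-count the paper.
6. Calculate R = (expansin counts − blank) / (saline counts − blank). Retain the pH with the largest reproducible R and counts well above background.

BSA appears to stop HTG becoming immobilised on cellulose. Without it, an unrelated protein might imitate expansin. A genuine effect persists with extra BSA, grows with expansin dose and disappears when soluble xyloglucan replaces the paper. Expansin alone should yield only background.

Compare preparations against a reference dose curve run at the same time, as the response need not be linear. The evidence covers just one expansin and one enzyme in vitro, so scan the pH afresh for any other pair.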